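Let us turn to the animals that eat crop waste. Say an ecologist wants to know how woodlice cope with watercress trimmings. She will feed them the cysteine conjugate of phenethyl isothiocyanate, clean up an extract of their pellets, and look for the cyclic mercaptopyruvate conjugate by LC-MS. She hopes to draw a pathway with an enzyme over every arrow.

You will be tempted to write "aminotransferase," since this product, the hydroxy form, has lost the cysteine nitrogen. But when did the nitrogen leave? Flea beetles given the sulforaphane conjugate also yield an amino form that still has it, and some of that becomes the hydroxy form during purification. Whether her compound behaves that way in woodlouse samples is something she must find out.

Her first injection should therefore be crude extract, with a control from animals fed no precursor. She is looking 0.984 Da below the hydroxy form. An empty trace cannot exclude earlier conversion. A peak calls for feeding the [¹³C₃,¹⁵N]cysteine conjugate, which makes the amino form four daltons heavier and the hydroxy form three. Their nominal masses then coincide, so she needs retention times. She should also reinject any isolated amino fraction over time, watching for hydroxy to grow at its expense.

Even retained nitrogen will not reveal the main route. Testing tissue extracts for keto acid or oxygen dependence is worth trying first, though some oxidations proceed without oxygen. Until an assay decides, she should draw both transamination and amino-group oxidation as dashed arrows.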